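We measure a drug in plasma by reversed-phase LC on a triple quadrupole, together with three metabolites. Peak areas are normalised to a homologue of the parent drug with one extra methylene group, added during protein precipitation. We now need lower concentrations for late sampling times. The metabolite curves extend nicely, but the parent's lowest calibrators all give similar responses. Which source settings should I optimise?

Leave the source alone until you have tested the homologue. An analogue added at a fixed concentration can set the floor for the analyte it most resembles. If it contains a trace of parent drug, better ionisation boosts that trace too, and the plateau remains.

Before any high calibrator, inject solvent, unspiked plasma extract and replicate extracts containing only the homologue. Monitor all four analytes. Then halve and double the homologue. If the parent's raw area follows, you have found the origin.

Retention and ion ratios matching authentic drug suggest an impurity, so reduce the spike or replace the lot or compound. A signal at the homologue's retention suggests co-isolation or an in-source product, so revise the isolation width, transitions or gradient.

Recalibrate using the smallest spike that remains precise, identical in all tubes. Estimate the quantification limit as 10s/slope, where s is the standard deviation of the parent-to-homologue area ratio in spiked blanks, and verify it with low replicates. If those blanks show nothing, investigate adsorption, adducts and matrix suppression.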